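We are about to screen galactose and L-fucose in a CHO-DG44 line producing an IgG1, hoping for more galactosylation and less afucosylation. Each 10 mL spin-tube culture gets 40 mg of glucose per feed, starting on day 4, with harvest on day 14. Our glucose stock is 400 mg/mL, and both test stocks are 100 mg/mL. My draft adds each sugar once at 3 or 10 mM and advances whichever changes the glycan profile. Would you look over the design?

I would make one major change: express each dose as the fraction of fed glucose that the sugar replaces. Your single additions would be small beside the glucose supplied over the run, and could lead you to reject two usable sugars.

First, set galactose at 10, 21, 42 and 83% and fucose at 8, 17, 33 and 67%, recording that these are mass fractions. Include controls fed only glucose. For blends, stay under roughly 85% in total to begin with.

Next, work out the volumes. For fraction f, each tube needs f × 40 mg of test sugar and (1 − f) × 40 mg of glucose. Your stocks make that f × 400 µL and (1 − f) × 100 µL, respectively. The 42% galactose tubes therefore get 168 µL of galactose and 58 µL of glucose. Give the mixture on day 4 and at every subsequent feed.

Add comparison tubes with the same test sugar schedule and amounts but the whole 100 µL of glucose. Replacement has not helped consistently across laboratories, and its apparent advantage could come from dose or timing. These tubes let you check whether lowering glucose matters for your clone.

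During the run, measure glucose, osmolality and viability. Cells get little energy from fucose, so watch those tubes closely. Where glucose runs dry, step f down, as habitual top-ups would distort the ratio.

At harvest, measure titer and glycans. Compute complex afucosylation as total afucosylated minus high-mannose species before scaling to controls, since fucose may decrease both.

Finally, advance the lowest fraction with a worthwhile shift and tolerable titer. For fucose this will probably be mid-range, as heavy replacement can lose around a fifth of your product. Verify it in pH-controlled bioreactors with the production line, because responses differ between lines and can be much stronger there. Drop neither sugar on a bolus result alone.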